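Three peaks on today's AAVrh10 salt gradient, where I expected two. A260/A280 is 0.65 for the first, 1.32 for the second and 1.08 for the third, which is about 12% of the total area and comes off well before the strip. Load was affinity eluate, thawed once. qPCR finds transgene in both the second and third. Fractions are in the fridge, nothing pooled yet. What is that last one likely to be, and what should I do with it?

It is most likely a mixture of full and empty capsids, following your empty (0.65) and full (1.32) peaks. In AAV8 and AAV9, such capsids bind more tightly mainly because the negatively charged VP1 N-terminus is exposed. That is unconfirmed for rh10, and aggregation or deamidation is also possible. Partial genomes could also give 1.08, but usually elute between the first two peaks.

Keep it out of the pool, since 12% isn't worth compromising the prep. Its full capsids may be less potent, and CsCl banding would remove only the empties.

1. Exchange peak two into neutral formulation buffer with 0.001% poloxamer today, omitting the overlapping tail.
2. Neutralize peak three and check it by DLS or SEC. Large species indicate aggregates, while normal-sized capsids suggest charge variants. A VP1-specific antibody such as A1 can test for exposure on intact particles.
3. Repeat its qPCR with and without DNase. A large drop means external DNA, which calls for better nuclease treatment.

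Next time, load unfrozen eluate if possible, and dilute it into low-salt, high-pH buffer just before loading. Keep any magnesium in your running buffers unchanged, since removing it may merge peaks two and three.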